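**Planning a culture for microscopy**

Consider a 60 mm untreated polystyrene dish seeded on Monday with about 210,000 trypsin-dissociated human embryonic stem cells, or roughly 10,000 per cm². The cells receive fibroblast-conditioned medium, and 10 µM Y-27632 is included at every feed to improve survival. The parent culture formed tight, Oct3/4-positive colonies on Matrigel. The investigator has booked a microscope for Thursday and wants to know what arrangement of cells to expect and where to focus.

Focus on the dish floor and expect mostly separate, attached cells. Although untreated plastic suggests floating aggregates, sustained ROCK inhibition loosens myosin II-dependent junctions and, in conditioned medium, permits attachment. The combination matters. At the same dose, cells in mTeSR fail to attach to this plastic, while cells on Matrigel remain in colonies.

Keep the inhibitor present and passage every 3–4 days. Scattered cells can still self-renew, but the evidence is narrow, so check Oct3/4, Nanog, three-germ-layer potential and renewed colony growth on Matrigel without inhibitor.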